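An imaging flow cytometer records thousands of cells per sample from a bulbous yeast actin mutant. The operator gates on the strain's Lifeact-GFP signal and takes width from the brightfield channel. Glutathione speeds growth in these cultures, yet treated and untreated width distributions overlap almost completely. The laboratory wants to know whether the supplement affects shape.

Question 1: Does the overlap rule out an effect?

No. Lifeact may partly correct both groups, hiding rescue however many cells are counted.

Question 2: What comparison is needed?

Measure wild type and mutant, with and without reporter and glutathione, gating on brightfield. Per replicate, calculate untreated minus treated width, then untagged minus tagged rescue, with a confidence interval. Evidence for masking is thin, so test it.

Question 3: What if untagged cells also show nothing?

Lifeact is then not responsible. Deleting a glutathione-degrading enzyme may expose rescue; include untreated deletion controls.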